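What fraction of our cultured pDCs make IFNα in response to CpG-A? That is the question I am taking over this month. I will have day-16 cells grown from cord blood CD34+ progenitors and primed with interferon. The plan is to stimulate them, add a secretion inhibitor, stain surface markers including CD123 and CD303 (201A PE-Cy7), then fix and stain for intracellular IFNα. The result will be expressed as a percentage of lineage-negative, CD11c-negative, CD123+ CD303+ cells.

The denominator needs attention first. Unless I block properly, it will include CD123-intermediate cells whose CD303 is mostly nonspecific. After priming, they have barely more CLEC4C mRNA than double-negative cells. Every nonresponder among them would pull my percentage down.

Before the main run, I'll stain one sample under five conditions: nothing added, our house block, human IgG, TruStain FcX, and IgG alongside TruStain. For the last, I need 2.5 µL of each in 50 µL final volume, 15 minutes at room temperature, then surface antibodies with no intervening wash. I'll titrate our own IgG too. I want to see CD303 disappear from the intermediate population and remain on the high one.

My first choice of denominator is CD123-high cells that keep CD303. That is only a working definition, without validation, and it excludes a few TLR9-responsive cells and likely precursors. Since CpG-A acts through TLR9, I'll list IFNα+ events outside the gate separately.

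If the loss is selective, I'll use that block for stimulated and unstimulated tubes alike and classify the cells that lose signal as CD303-negative.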